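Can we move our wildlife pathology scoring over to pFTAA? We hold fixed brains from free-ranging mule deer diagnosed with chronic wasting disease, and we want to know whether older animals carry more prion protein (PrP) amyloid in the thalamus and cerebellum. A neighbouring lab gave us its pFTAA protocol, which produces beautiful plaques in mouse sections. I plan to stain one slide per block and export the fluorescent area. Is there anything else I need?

First find cores that are positive for both thioflavin S and PrP in your own deer, and see whether pFTAA lights those very cores. A bright signal somewhere in the plaque is insufficient.

Success in mice cannot settle this, because oligothiophenes can behave differently even within one human disease. In Gerstmann–Sträussler–Scheinker disease, pFTAA and HS-84 stain neocortical A117V plaques but can leave genuine amyloid cores unlit in F198S cerebellum. What glows instead is a border, probably of amyloid-β (Aβ), even where tau and freestanding Aβ plaques are absent. An exported area could thus be too high or too low while containing almost no PrP amyloid. These observations are sparse, and differing filament folds are only a proposed explanation, so your deer need their own pilot.

1. Cut four adjacent sections for each region. Assign them to thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody, choosing antibodies that recognise the deer proteins. Antibodies against the ends of PrP may miss cores.
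2. Reserve formic acid retrieval for the antibody slides. Check whether the blocks were already treated with it for decontamination, and follow your biosafety rules.
3. Put known pFTAA-positive tissue through the same run, so that you can interpret a dark core.
4. Mark the cores without looking at pFTAA, then record core and border fluorescence separately. Examine Aβ in each deer, and double label any glowing borders.
5. Adopt pFTAA if it recovers the marked cores. If it misses them, they still count as amyloid, and you should measure them with thioflavin S.
6. Check your masks against both antibodies and cut out Aβ borders, which thioflavin S can merge with cores.
7. Compute 100 × confirmed core area / sampled tissue area for the age comparison. Keep total PrP immunostaining separate, because it also captures diffuse deposits.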